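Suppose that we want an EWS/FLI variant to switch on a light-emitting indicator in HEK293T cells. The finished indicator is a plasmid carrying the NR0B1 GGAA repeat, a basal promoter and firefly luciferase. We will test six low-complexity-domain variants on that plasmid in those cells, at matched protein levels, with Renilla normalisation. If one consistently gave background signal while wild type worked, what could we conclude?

A regulatory element is working outside its gene, which can make a weakened activator look worse than it is. An EWS mutant can be almost silent on this repeat yet match wild type on the native promoter, possibly with help from neighbouring factors.

Such an underestimate requires the real setting to contain something that the test omits. Here the test plasmid and cells are the real setting, so nothing has been omitted.

We could conclude that the variant cannot drive this indicator. Divide each firefly/Renilla ratio by the empty-vector ratio, drop variants that stay at background, and build with the strongest reproducible activator.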